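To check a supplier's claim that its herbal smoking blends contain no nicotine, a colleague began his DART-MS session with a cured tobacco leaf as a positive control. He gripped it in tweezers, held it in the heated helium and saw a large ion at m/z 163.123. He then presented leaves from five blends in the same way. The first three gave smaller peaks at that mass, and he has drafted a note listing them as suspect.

Most people would reach for tweezers too, since a leaf seems unlikely to blow about as powder does. Yet hot gas can singe a dry leaf and sweep crumbs into the inlet. Tobacco lodged there could explain all three peaks, so the note should wait.

He should clean the interface and repeat the work with each sample contained. A 7 cm cellulose filter disc, folded in half twice, makes a cone that traps crumbs while nicotine vapour passes through. He should place 10 mg at its point, close it with clamp pressure and fix that point on the gas axis at a repeatable height. Reasonable initial conditions are positive mode, 3 L/min helium, 350 °C, a 50 V grid and 30 seconds.

The tobacco needs its own cone and is best run last. A blend counts as a presumptive positive only if its peak recurs after an empty cone has shown no nicotine. Faint signals can be lost through paper, so excluding trace nicotine requires extraction and LC-MS/MS.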